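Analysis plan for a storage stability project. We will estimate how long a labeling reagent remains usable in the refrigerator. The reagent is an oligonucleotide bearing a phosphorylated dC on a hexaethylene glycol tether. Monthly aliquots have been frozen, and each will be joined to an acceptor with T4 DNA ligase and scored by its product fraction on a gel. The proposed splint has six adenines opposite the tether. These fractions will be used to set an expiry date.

Taking these fractions at face value could make intact reagent look spoiled and bury real decay in background. Six stacked adenines span about 29 Å, beyond the tether's usual 19 Å, and apparently resist looping out. Six thymidines should give around forty times more product, but two fit the tether and work best. We will therefore use two thymidines throughout. Because this reasoning rests on limited evidence, we will first confirm that fresh reagent ligates efficiently. We will then express each aliquot's yield relative to fresh reagent and fit the decline against storage time.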